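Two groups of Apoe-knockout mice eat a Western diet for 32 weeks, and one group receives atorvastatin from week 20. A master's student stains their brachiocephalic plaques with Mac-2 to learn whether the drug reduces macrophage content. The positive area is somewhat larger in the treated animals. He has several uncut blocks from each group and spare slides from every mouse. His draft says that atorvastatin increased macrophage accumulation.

Question 1. Why does the draft go beyond the data?

Answer. Mac-2 reveals only macrophages bearing galectin-3. These can be a small minority in late, untreated lesions, whereas statins and cholesterol withdrawal enlarge their share. More staining is therefore compatible with fewer macrophages. For now, he can report Mac-2-positive area and must leave the total undetermined.

Question 2. What should he do with the spare slides?

Answer. Above all, he should quantify macrophages by CD68. He should co-label galectin-3 and nuclei, count throughout the plaque on three to five sections per mouse, and separately report f = double-positive cells/all CD68-positive cells. An actin co-stain will help flag smooth muscle cells expressing CD68.

Question 3. Suppose, for practice, that the treated-to-control Mac-2 ratio is 1.2, with f at 0.3 in controls and 0.6 after treatment. What follows?

Answer. The macrophage ratio is approximately the Mac-2 ratio × f(control)/f(treated), or 1.2 × 0.3/0.6 = 0.6. The apparent increase would be a decrease of about 40%. Because this mixes areas with counts, it serves only to check the direct CD68 result.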